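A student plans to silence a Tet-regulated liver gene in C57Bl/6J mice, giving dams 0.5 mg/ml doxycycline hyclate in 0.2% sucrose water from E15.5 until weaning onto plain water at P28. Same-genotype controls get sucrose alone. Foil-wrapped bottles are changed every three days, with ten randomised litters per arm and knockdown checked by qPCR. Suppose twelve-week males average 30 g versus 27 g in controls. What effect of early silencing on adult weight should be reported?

From the pup's point of view, the treatment is more than a gene switch. Doxycycline reaches it across the placenta, then in milk, and finally from the bottle. A 25 g dam drinking roughly 4 ml daily takes about 80 mg/kg, and considerably more during lactation. That is a full antibacterial dose, so the pup acquires its founding gut bacteria from a treated mother and remains exposed as it starts solid food. Controls experience none of this.

At P28 the drug begins to clear, and the liver gene probably recovers over days to weeks. The gut community and growth trajectory need not recover with it. Early antibiotic exposure can change adult lean and fat mass in mice, and the difference here, 3 g or about 11%, is within the plausible range for such effects. The drug could therefore explain some or all of it. Randomising litters does not separate drug from silencing, and qPCR only confirms that the switch worked.

The pup may also receive less milk if its mother dislikes the bitter water, which 0.2% sucrose will barely mask. This would more directly cause lighter weanlings, so it is a weaker explanation for heavier adults. Water intake and pup weights would reveal it.

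No effect of silencing on adult weight can yet be reported. The supported statement is that males given perinatal doxycycline, with accompanying knockdown, were 3 g heavier at twelve weeks than untreated males. The student should add mice that cannot silence the gene, ideally littermates lacking the responsive construct, under both water regimens. The silencing effect is then the doxycycline difference in responsive mice minus that in non-responsive mice. If both gain 3 g, the drug explains the result, whereas a gain confined to responsive mice supports a role for the gene.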